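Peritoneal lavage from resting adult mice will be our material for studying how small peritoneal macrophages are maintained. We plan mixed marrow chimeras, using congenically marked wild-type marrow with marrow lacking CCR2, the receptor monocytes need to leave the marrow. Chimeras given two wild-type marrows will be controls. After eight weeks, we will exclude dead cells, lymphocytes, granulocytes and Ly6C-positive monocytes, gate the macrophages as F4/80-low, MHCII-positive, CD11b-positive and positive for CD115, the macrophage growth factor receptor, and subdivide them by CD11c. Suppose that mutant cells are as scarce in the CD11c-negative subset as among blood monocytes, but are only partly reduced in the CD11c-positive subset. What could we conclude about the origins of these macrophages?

Blood monocytes provide the benchmark, because a population supplied entirely by them should inherit their shortage of mutant cells. The CD11c-negative subset does so, which fits monocyte origin. Poor engraftment of mutant marrow could also cause scarcity, but it would affect neutrophils and B cells too, and those are available in the same animals. Together with the wild-type control chimeras, that makes it easy to recognise.

The partial reduction is more ambiguous. It could suggest macrophages with a second, CCR2-independent source, but I need to know that all these cells are macrophages. Type 2 conventional dendritic cells are CD11b-positive, MHCII-positive, CD11c-positive and low for F4/80, and in the peritoneum some express CD115. None of the exclusions removes them. Their precursors depend much less on CCR2 than monocytes do. If mutants made up 5% of monocyte-derived cells and 50% of dendritic cells, an equal mixture would read about 28%. That is just the intermediate result proposed, with every true macrophage coming from monocytes.

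Could slow turnover explain it instead? Surviving host cells would dilute both donors without changing their ratio, provided the congenic markers distinguish them from the donors. Long-lived donor macrophages descended from monocytes would still carry the monocyte bias. Longevity alone is therefore a poor explanation.

Irradiation could also open niches that are normally closed to marrow-derived cells. That limits extrapolation to resting mice, but small peritoneal macrophages normally turn over well within eight weeks, and it would not readily explain the difference between subsets.

I would conclude with reasonable confidence that the CD11c-negative cells are maintained by CCR2-dependent monocytes. The CD11c-positive result would not establish a separate macrophage origin, because that gate quite likely mixes monocyte-derived cells with dendritic cells. I would add CD26 and the dendritic cell transcription factor Zbtb46 to the panel and recalculate chimerism in the separated fractions. Only a mutant excess persisting after dendritic cells are removed would argue for another macrophage source.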